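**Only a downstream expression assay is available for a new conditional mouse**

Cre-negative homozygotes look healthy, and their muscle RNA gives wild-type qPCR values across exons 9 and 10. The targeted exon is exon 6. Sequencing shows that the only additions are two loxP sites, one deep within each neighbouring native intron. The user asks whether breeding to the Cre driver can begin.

Start the cross. A distant assay can mislead when an artificial intron sits inside an exon, because its donor may splice to the next native exon and drop the intervening coding sequence, even before Cre. That behaviour varies by allele, at an unknown frequency, so such lines need a frameshifting site and a check of the junction at risk. This mouse has only intronic loxP sites, with no added donor and no divided exon. Accept the qPCR as ordinary evidence of preserved expression, then verify exon deletion and protein loss in the offspring as usual.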